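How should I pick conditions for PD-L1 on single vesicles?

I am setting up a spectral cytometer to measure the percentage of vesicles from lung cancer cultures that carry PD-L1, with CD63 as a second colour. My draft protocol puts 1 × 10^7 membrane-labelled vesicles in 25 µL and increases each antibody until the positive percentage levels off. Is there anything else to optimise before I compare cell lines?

Test the staining volume as well. A percentage can level off while most detectable vesicles are still being missed. This happens with CD63 on vesicles from at least one melanoma line, where an antibody at 10 µg/mL can give a fourfold lower reading in 25 µL than in 100 µL at your input. Using twice as much in the small volume does not significantly close the gap. That is no proof of trouble with PD-L1 or lung cancer vesicles, but it is a good reason to check them.

For each line, take a single preparation and set up both volumes, ideally three tubes apiece, with 1 × 10^7 labelled vesicles in every tube. Hold anti-CD63 at 10 µg/mL and anti-PD-L1 at your titrated concentration, so the larger tubes receive four times the antibody mass. Run matched isotypes, wash identically, and acquire at the same dilution.

Assess the markers separately, since one can be affected while another is fine. Keep 25 µL if both agree across volumes in every line. If either rises in 100 µL, use 100 µL for the whole panel.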